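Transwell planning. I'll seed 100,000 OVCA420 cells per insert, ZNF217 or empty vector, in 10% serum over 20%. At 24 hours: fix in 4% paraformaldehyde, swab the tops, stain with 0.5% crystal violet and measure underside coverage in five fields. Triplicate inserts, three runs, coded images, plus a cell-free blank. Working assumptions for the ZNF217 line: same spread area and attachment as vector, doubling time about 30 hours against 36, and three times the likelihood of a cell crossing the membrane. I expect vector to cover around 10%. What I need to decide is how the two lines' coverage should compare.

Let's imagine that we get a misleading coverage ratio even though the blank is clean and the replicates agree. Coverage depends on how many cells cross, how much they divide and how much area each occupies. We have assumed equal spreading and attachment, which leaves division as the obvious contribution that our controls cannot see.

We can put a size on it. In 24 hours, a 30-hour doubling time multiplies cell number by about 1.74, while a 36-hour doubling time multiplies it by about 1.59. The ratio is 1.10, so faster growth gives ZNF217 roughly a 10% advantage, even if division runs at full speed from seeding. To produce a threefold difference by growth alone, those cells would need to double about every 11 hours. Division therefore adds a little but cannot account for the expected effect.

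Working backwards again, we might have underestimated the difference because the underside filled up or the supply of cells on top ran low. With vector at 10%, though, we are heading for about a third of the surface, leaving plenty of free membrane. On a typical 24-well insert, that corresponds very roughly to 20,000 to 30,000 cells, a minority of those available. Local crowding could trim the ratio somewhat, but should not erase it. The serum gradient is modest and will decay, but both lines experience it, and our stated crossing advantage already describes their response.

We should therefore expect ZNF217 to cover about three times as much as vector. The simple calculation gives 10% × 3 × 1.1, or roughly 33% against 10%, perhaps a little less with crowding. We can run the assay as planned and attribute a difference of that size mainly to increased migration.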